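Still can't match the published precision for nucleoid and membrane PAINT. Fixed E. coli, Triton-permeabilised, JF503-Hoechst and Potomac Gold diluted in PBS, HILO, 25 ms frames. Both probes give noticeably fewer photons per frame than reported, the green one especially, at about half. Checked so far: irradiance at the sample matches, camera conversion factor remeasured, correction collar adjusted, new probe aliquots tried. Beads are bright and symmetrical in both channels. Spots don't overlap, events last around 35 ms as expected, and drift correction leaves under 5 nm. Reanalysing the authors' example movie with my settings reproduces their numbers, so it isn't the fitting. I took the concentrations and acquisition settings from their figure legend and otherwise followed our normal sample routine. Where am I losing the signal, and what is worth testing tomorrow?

My best bet is the PBS. Both probes are brighter in Tris with cysteamine (MEA), JF503-Hoechst by enough to explain your missing half. Binding times stay similar, so your normal 35 ms events fit, and beads look fine because their dye is shielded. PAINT needs no thiol for blinking, so this is easy to miss. Check the full methods for buffer, pH and additives, as well as fixation and washes.

Tomorrow, make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusting to pH 8.0 after adding the MEA. Use the whole recipe, since it's unclear which ingredient matters. No oxygen scavenger is needed. Measure the pH of your PBS too. Image the same cells in PBS, then Tris/MEA, then PBS again, with at least three washes between, fresh probes and identical settings. A few thousand frames each will do. Compare median photons per frame, background and precision before linking, as a reversible gain would settle it.

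Next I'd suspect the emission path, because bright beads can hide a twofold loss. Compare your dichroic, filters and camera quantum efficiency with the authors', especially around 510 to 550 nm, and remove any unneeded splitter or lens. If buffer makes no difference, try a better matched filter or the same sample on another microscope.

Finally, prepare a well with their fixation and extra washes after Triton, since leftover detergent can take up membrane probe and raise background. If you remain short, 35 to 40 ms frames and linking consecutive detections should recover some precision.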